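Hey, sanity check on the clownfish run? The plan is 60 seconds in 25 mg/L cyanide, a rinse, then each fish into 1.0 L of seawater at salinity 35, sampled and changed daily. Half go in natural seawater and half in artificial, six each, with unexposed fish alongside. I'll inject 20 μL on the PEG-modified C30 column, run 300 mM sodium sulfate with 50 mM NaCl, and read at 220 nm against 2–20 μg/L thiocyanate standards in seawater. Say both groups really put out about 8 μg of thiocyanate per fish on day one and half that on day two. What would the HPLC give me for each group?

Let's start with the amounts. We put 8 µg into 1.0 L, giving 8 µg/L on day one. We then replace the water, so day two gives 4 µg/L. Our 20 µL injections carry 160 and 80 pg, both within the calibration range.

Now we ask whether anything in either water could hide it. Iron(III) binds thiocyanate in acid, but at seawater pH it is hydrolysed, precipitated or held by organic ligands. With a binding constant of roughly a hundred per molar, we would need millimolar free iron to matter, and even total iron in a salt mix is roughly micromolar at most. Magnesium and calcium are abundant but bind weakly and reversibly, and our seawater standards contain them too. Ordinary containers and vials won't take up much of this soluble anion, and it won't evaporate. The rinse should leave too little cyanide to affect the reading.

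Next we follow the injection. Sulfate promotes retention of thiocyanate on the PEG phase, while the chloride in the eluent softens the disturbance from the sample's salt. Bromide, nitrate and iodide absorb at 220 nm and may differ between the waters, but they elute earlier. Fish-derived organics would have to coelute to mislead us, and the unexposed fish would reveal that background. These are small peaks, so baseline noise will matter more on day two, but a usable 2 µg/L standard shows that we can see them.

We should therefore get about 8 µg/L on day one and 4 µg/L on day two in both natural and artificial seawater, at the standards' retention time, with no appreciable peak from unexposed fish. The second day's peak should have half the area and more relative scatter.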